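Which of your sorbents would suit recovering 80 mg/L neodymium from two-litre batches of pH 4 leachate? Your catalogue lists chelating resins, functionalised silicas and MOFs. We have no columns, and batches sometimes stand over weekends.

I'd choose an iminodiacetate chelating resin. It binds neodymium at pH 4, tolerates weekend soaking, and the beads are easily strained out.

Each batch contains 160 mg of neodymium, so start with 10 g of moist resin, conditioned to pH 4. Stir overnight with an overhead paddle, since stir bars grind beads, and readjust the pH as needed. Strip with about 100 mL of 1 to 2 M hydrochloric acid, then rinse and recondition.

Try 100 mL of leachate over a weekend first, because iron(III), aluminium and copper compete and may call for more resin.

Functionalised silica is better when speed matters and you can filter the same day. I'd skip MOFs, as many degrade on prolonged standing in acidic water.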